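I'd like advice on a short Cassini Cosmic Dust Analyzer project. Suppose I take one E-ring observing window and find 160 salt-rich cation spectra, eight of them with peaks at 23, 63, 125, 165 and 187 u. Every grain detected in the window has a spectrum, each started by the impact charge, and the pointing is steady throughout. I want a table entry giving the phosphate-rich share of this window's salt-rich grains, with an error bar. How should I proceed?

The natural first move is to divide the phosphate-rich count by the whole salt-rich count, and here that is correct.

The denominator becomes an issue when an E-ring set mixes impact-triggered and ion-triggered recordings. Recognized phosphate-rich grains are concentrated in the former, so the overall share can be nearly threefold below the impact-only share. In your window, however, the impact charge started the recording for every grain. The impact-triggered salt-rich spectra and the whole salt-rich class are the same 160 spectra, and there is just one share to calculate.

Your eight spectra have the phosphate pattern at 125, 165 and 187 u, along with the salt-rich lines at 23 and 63 u, so count them all. With your supposed numbers, p = 8/160 = 0.05. The standard error is √[p(1−p)/N] = √(0.05 × 0.95/160), or about 0.017.

Enter 5.0% ± 1.7% for this window, label the uncertainty as one standard error, and put the counts, 8 of 160, beside it.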